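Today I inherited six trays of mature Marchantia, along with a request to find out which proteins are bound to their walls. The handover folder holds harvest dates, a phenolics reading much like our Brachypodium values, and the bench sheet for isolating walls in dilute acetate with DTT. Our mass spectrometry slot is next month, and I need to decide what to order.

That reading tempts me to change nothing, yet these thalli can blacken an acidic extract even with DTT present. Once oxidized phenolics are stuck to my proteins, gel filtration won't help, so I have to act before grinding.

I'll order TCEP, a reductant that keeps working in acid, and use it at 10 mM with 20 mM DTT and 1% polyvinylpolypyrrolidone. I'll return the mixture to pH 4.6 and only then add tissue. The dose hasn't been optimized, so I'll try my oldest tray first, looking for a tan extract and crisp bands.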